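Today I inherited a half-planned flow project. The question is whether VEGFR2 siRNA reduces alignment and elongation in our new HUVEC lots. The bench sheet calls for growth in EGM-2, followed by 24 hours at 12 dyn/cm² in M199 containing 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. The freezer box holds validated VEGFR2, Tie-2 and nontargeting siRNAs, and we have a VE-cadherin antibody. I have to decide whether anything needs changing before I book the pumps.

The perfusion medium is based on M199, which is what I want for this question. I would have hesitated over EBM-2 with 2% serum, where cells short of VEGFR2 still turn and lengthen, even though flow phosphorylates the receptor. In M199, the requirement shows up whether or not supplements are present. That source of a misleading negative is absent, so I will follow the sheet as written.

First, I will prepare nontargeting, VEGFR2 and Tie-2 knockdown cells from each lot, saving some to confirm depletion. Tie-2 serves as the positive control because its loss should suppress both responses.

Second, I will seed fibronectin-coated channels at 100,000 cells/cm² and leave them in EGM-2 for 48 hours. Using that medium for growth is fine.

Third, I will replace it with the listed M199 mixture four hours before starting the pumps. Every group will then receive 12 dyn/cm² for 24 hours, with each lot's control and knockdown channels running together.

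Fourth, I will check that the monolayers are intact, fix them and stain for VE-cadherin. Each channel needs at least five fields and more than 500 outlined cells.

Fifth, I will fit an ellipse to each outline. Dividing the major axis by the minor axis gives elongation, and the angle of the major axis to the flow gives orientation. I will set the angle bins beforehand and keep the parallel and perpendicular fractions separate, since an average angle can confuse a mixed population with a random one.

Finally, I will reduce the measurements to one set of values per channel and compare knockdown with control, allowing for lot. I expect rounder, less aligned cells after VEGFR2 depletion. If that is what I find, I will report a requirement for VEGFR2 in this medium at this shear. I can book the pumps now.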